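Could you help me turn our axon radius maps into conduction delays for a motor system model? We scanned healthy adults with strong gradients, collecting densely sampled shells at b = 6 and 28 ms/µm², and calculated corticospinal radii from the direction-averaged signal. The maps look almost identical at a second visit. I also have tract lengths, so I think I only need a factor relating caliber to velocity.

First test whether those radii are axonal, since bias repeats too. Extract each shell's normalized spherical mean (SM) and spherical variance (SV, the second-order harmonic norm), averaging segments to SNR 100. Compute r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), with κ = 7γ²G²δ/(48D₀), using y = √b·SM and then y = b^(3/2)·SV/(2bD∥ − 3). Take D₀ ≈ 2.5 and try D∥ = 2.0–2.6 µm²/ms.

One axonal compartment requires matching radii. SV cancels somas, but glial processes can inflate both estimates, usually SM more. If a gap persists, neither radius justifies an axonal conduction delay.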